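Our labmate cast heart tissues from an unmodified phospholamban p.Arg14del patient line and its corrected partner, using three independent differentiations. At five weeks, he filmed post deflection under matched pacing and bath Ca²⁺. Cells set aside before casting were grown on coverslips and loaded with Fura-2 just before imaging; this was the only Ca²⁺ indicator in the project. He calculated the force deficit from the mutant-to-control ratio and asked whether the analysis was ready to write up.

A force ratio can mislead when tissues express a Ca²⁺ sensor such as GCaMP for weeks, because sustained buffering may help mutants while weakening controls. Here, the only indicator was a dye applied to separate cells just before imaging. The tissues never contained a sensor, so his ordinary comparison is the right one, and he needs no additional vector arms.

He can finish the analysis as follows.

1. Convert deflection to force using the calibrated post stiffness. Average several steady paced beats to give one active force per tissue, and apply the same exclusion rules to both lines.
2. Calculate R = mean mutant force / mean corrected force, and report 1 − R as the fractional deficit. Show the ratio for each differentiation too, so readers can judge its consistency.
3. Estimate uncertainty with a model of log force that includes genotype and accounts for differentiation batch. Individual beats are not independent replicates, and tissues from one batch share a history.
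4. Plot the absolute force of every tissue, marked by batch. State the age, pacing rate, temperature and external Ca²⁺ concentration, since the size of the deficit can depend on recording conditions.
5. Analyze the coverslip recordings separately, using background-corrected Fura-2 ratios. Report amplitude, decay constant and time to 80% decay, since slow late recovery can be missed by the first two. Fura-2 buffers Ca²⁺ during imaging, so loading should be comparable between lines, but it cannot have affected the tissues on the posts.
6. Describe the result as the effect of the mutation in this patient's genetic background, and make clear that force and Ca²⁺ came from different preparations.

With those details included, he can write up the deficit he calculated, without any adjustment for the indicator.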